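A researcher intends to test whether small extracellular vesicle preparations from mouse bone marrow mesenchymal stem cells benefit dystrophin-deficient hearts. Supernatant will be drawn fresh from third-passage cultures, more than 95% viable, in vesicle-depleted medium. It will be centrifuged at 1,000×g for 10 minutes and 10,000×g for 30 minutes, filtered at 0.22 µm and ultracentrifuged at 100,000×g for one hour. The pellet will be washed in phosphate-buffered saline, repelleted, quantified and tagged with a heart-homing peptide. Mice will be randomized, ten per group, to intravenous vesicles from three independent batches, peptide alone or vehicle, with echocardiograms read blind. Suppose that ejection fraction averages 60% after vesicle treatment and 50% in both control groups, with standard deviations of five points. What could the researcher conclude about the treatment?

The medium starts with vesicles, soluble proteins and some cell debris. Organelle fragments could accompany the vesicles, but fresh, highly viable cultures supply few. The first spin removes cells, the second removes most mitochondria and large fragments, and filtration removes more. Some small membrane fragments will survive, but they would need to be abundant or exceptionally potent to explain the benefit, and neither is likely.

Ultracentrifugation leaves most soluble protein behind, and washing reduces it further. Some vesicles are lost too, but quantification follows those losses. Residual protein aggregates or lipoproteins limit claims about the precise active component without undermining the test of the preparation.

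After tagging, free peptide could enter the injection, but peptide alone performs like vehicle. Much of the injected material will probably reach the liver and spleen, so the benefit need not arise directly in the heart.

The researcher could conclude that the tagged small vesicle preparation improves ejection fraction relative to both controls in this model. The ten-point difference has a standard error of about 2.2 and a 95% confidence interval of roughly 5 to 15 points. Establishing whether homing contributes would require an untagged or scrambled-peptide vesicle group.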